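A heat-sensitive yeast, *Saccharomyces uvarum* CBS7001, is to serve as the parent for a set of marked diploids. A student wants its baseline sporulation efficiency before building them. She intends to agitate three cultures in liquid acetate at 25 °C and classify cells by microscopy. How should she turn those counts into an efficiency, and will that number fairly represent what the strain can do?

Begin with what reaches the slide. Each scored object is either an ascus or an unsporulated cell, and each ascus comes from one cell, however many spores it holds. Assume that both kinds are sampled equally readily. With A asci and U unsporulated cells, the fraction that sporulated is then estimated by

E = A / (A + U).

Those cells experienced a particular procedure as well as a temperature, so E depends on both. A liquid value understates the strain's ability whenever another procedure would give much more. This happens near the upper temperature limit, where liquid sporulation can nearly fail while acetate plates still work. For CBS7001, plates have the advantage at 30 °C.

Her cultures, however, will be at 25 °C, where this strain sporulates about equally well either way. Substituting plates would therefore leave E roughly unchanged.

She should keep the liquid cultures, count at least 200 cells twice from each, note four-spored asci separately, and report the mean E as her baseline.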